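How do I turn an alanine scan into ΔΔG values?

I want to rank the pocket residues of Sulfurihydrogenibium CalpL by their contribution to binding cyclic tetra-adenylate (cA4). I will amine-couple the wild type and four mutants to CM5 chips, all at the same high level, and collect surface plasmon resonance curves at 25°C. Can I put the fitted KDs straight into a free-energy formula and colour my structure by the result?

Your curves will record mass arriving at the surface and leaving it, and the fit assumes that whatever leaves is intact cA4. On a heavily coupled chip, wild-type CalpL molecules join their neighbours to form an active nuclease and cleave the ligand. Product release passes for dissociation, making the KD about 50 times too large.

That is an error of roughly 2.3 kcal/mol in the reference for your whole scan. You cannot count on matched loading to cancel it, because a mutation could change assembly or cleavage too. A mutant that merely cuts more slowly could look like a better binder. Get the KDs this way:

1. Obtain 2′F-cA4, in which fluorine replaces the hydroxyl required for cleavage, and verify by HPLC that it stays intact with your proteins.
2. For each protein, activate separate surfaces with NHS/EDC and couple at 1000, 500, 250, 125, 62.5 and 31.25 nM in acetate at pH 5. Block for 7 min with 1 M ethanolamine at pH 8.
3. Collect single-cycle data for both ligands at 30 μl/min. Use eight concentrations in threefold steps ending at 189 nM, with 120 s association and 600 s dissociation.
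4. Double-reference, fit 1:1, and plot each KD against immobilisation level.
5. Keep reducing the loading until the cA4 KD no longer falls. This step matters most, even though it costs signal.

For the wild type, the plateau will agree with the analogue's density-independent KD. The mutants need their own series because their behaviour is not established. Should both ligands shift for a mutant, look into mass transport or avidity. A fixed gap between them calls for testing density-independent cleavage or altered analogue binding.

Then calculate ΔΔG = RT ln(KD,mutant/KD,wild type), with RT = 0.592 kcal/mol, from the cA4 plateaus. List the analogue KDs beside them, and colour your structure by those ΔΔG values.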